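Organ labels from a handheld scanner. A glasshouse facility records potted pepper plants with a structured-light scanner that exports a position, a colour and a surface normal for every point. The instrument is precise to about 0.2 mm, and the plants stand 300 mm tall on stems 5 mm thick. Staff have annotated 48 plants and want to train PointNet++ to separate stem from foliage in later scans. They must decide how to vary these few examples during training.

A hasty search with jitter near 0.2 mm could wrongly conclude that coordinate noise is useless. For these plants, the useful standard deviation may be roughly 12 to 33 mm, several times the stem thickness. Noise that large can raise stem F1 by around 15 points in a badly overfitted network, probably because it prevents memorisation of positions while colours and normals stay informative.

Rescale each plant to unit height and retain its exported normals. At every loading of a training cloud, add fresh, independent Gaussian noise to each coordinate, with clipping disabled. Colours, normals, labels and evaluation clouds stay unchanged. Compare standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, however shapeless the clouds become, and continue upwards if scores are still improving. Choose a value on the plateau of validation stem F1, averaged over several seeds, and confirm it on reserved plants.

The evidence is narrow, so verify the gain for each instrument. With coordinates alone, or normals recomputed after jittering, heavy noise may do harm, and small values must remain candidates.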